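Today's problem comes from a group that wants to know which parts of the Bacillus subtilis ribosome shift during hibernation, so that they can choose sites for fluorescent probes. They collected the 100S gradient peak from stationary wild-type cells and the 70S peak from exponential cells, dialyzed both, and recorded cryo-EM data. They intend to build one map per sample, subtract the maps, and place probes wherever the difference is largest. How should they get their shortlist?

Search the 70S dataset for dimers before you subtract anything. Bacillus has long-form hibernation promoting factor, or HPF, which is itself a dimer. A ribosome carrying it can sediment at 70S and probably capture a vacant partner later. Your reference could therefore be rich in true 100S particles, and subtraction would weaken the very differences you want to label.

Hand-count dimers, D, and monomers, M, in some micrographs from each sample. The share of ribosomes in dimers on that grid is 2D/(2D+M). Check that the pairs have a reproducible 30S–30S contact. Test your picker against these annotations, and pick manually if picks land off center or classification leaves monomers mixed in.

Next, classify all dimers together with their source labels, pooling them if the sources mix. Refine with a soft subunit mask, and compare the result with verified monomers lacking HPF density. Choose your probe sites from that comparison. For a dimer-free reference preparation, use an hpf deletion strain.

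The evidence for late pairing is narrow, so check your own material by rerunning the dialyzed 70S on a gradient and looking for a 100S peak.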